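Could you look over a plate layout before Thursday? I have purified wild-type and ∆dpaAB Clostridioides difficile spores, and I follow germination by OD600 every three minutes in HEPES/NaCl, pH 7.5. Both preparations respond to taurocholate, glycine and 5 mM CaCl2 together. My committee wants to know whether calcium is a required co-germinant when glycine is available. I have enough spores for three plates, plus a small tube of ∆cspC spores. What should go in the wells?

The most important choice is your minus-calcium well. Leave out the CaCl2, but use ordinary, untreated buffer.

Calcium appears to do two jobs. As the sole co-germinant, it is half-maximally effective at about 2–5 mM. At low-micromolar levels, it seems necessary for germination to proceed at all, probably as a cofactor. Stripping it out removes both functions and would make the signal look essential. Chelex could cause the same problem as a chelator, although that is untested.

1. Use the ∆dpaAB spores, because wild-type spores release enough calcium to stimulate their neighbors.
2. On plate one, give them 0.2% taurocholate and 50 mM glycine, with either no added calcium or 5 mM CaCl2. Include ∆cspC to measure settling, and 1% taurocholate with 10 mM glycine as a stronger stimulus.
3. On plate two, add 0, 2, 4, 5, 6, 8, 10, 25 or 50 µM EGTA to the no-added-calcium mixture. Find the lowest dose that largely blocks germination, often near 5 µM.
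4. On plate three, use that dose to compare no addition, EGTA, equimolar CaCl2, and both.
5. Confirm weak responses by pro-SleC cleavage or time-lapse phase contrast. Without added calcium, expect only a 10–15% OD drop in an hour, against about 35% for full germination of this mutant.

Germination without added calcium tells your committee that the calcium signal is dispensable. Inhibition by EGTA, with at least partial rescue and no stimulation by the matched calcium alone, supports a separate trace requirement. If that calcium does stimulate alone, the dose cannot distinguish the two jobs.

Avoid writing "calcium-independent." Keep the cofactor interpretation tentative too, since no target is known and EGTA binds other metals. Repeat the titration if you change strain or buffer.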